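Whenever one number summarises components that behave differently, a large effect can come out small. Editing of a plasmid injected into zebrafish embryos, for example, looks poor in DNA from the entire embryo. Copies that never enter a nucleus probably stay unedited and water down the result.

In brain recordings, the components can actually oppose each other. Alternating current applied to the cerebellum can make downstream neurons fire at two moments half a cycle apart. The standard synchrony score sets these against each other and reports almost nothing.

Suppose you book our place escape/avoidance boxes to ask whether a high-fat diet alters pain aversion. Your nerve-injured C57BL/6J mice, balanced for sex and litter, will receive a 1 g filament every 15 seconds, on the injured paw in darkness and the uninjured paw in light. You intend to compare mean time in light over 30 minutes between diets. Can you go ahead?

Your diet means contain males and females, much as those scores contain two plasmid pools or two firing peaks. With these settings, control males can progressively leave the dark while females stay put, like the presumably unedited plasmid, or even move the other way. Session totals can hide this entirely. The evidence is limited and the cause unknown, but you could conclude that diet hardly matters when half the cohort had no working test.

We ask you to amend the analysis first. Export six five-minute bins per mouse and subtract the first percentage from the last. For control-diet animals of each sex, check overall dark preference, the mean shift toward light, its confidence interval and how many individuals rise. Merge the sexes only when both pass and look alike. Although rescoring can rescue the neurons' response, it cannot create missing avoidance, so if a sex fails, keep its data in your report and label the diet effect inconclusive.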